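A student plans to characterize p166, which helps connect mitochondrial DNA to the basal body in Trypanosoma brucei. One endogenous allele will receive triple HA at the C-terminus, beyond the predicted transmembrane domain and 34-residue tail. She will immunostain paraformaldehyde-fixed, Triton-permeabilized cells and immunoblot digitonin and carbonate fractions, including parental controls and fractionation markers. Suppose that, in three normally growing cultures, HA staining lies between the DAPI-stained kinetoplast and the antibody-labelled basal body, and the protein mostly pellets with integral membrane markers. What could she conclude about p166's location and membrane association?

The first question is whether the tagged protein represents native p166. Triple HA roughly doubles the length of the short tail, so it could obstruct a binding partner, while the untagged allele keeps the cells growing normally. To mislead about location, however, the tag would have to send the protein to a different site. Failed targeting or assembly would most likely give diffuse mitochondrial or cytoplasmic staining. A focus between kinetoplast and basal body, absent from parental cells, is instead just where a connector should lie. The tag also leaves the N-terminal import region and predicted transmembrane segment intact, and endogenous tagging makes gross overexpression unlikely.

The second question is whether p166 could pellet without spanning a membrane. It belongs to a large, detergent-resistant structure, so the digitonin pellet alone says little about membrane insertion. Carbonate at about pH 11.5 is more discriminating because it disrupts most protein contacts and releases peripheral proteins. An artifact would require most of the p166 to remain in a sedimentable assembly or aggregate under those conditions. That is possible for a large structural protein, but with soluble and peripheral markers released, and a transmembrane segment independently predicted, membrane anchoring is the simpler explanation.

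She could therefore conclude that tagged p166 localizes between the kinetoplast and basal body, in the region of the tripartite attachment complex, and behaves as an integral membrane protein, consistent with its predicted C-terminal anchor. Native p166 very likely does the same. These measurements do not distinguish the inner from the outer mitochondrial membrane, establish which way the tail faces, or show that the tagged copy functions alone, but her conclusion does not depend on those points.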